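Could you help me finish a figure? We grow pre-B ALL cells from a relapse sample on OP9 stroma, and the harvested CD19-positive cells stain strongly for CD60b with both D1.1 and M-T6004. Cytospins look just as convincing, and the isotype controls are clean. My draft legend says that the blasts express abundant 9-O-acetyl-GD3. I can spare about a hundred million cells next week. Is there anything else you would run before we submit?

Reading CD60b staining as ganglioside abundance is customary, but it overlooks binding to glycoproteins. Both clones detect numerous proteins in pre-B ALL extracts, so I would split your harvest.

Use half for lipid extraction without alkali, followed by thin-layer immuno-overlay or mass spectrometry. Base the ganglioside claim on that.

Lyse the remainder in 1% Triton X-100, pH 7.4, and run a Western, as protein O-acetylation can survive the gel and transfer. Probe neighboring strips with each clone, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc reagent that binds 9-O-acetyl sialic acid. Watch for a 75 kDa band and sialylated nucleolin near 100 kDa, although those sizes rest largely on one line.

Next, immunoprecipitate nucleolin and blot it with both clones, since the evidence for D1.1 is indirect. Finally, pretreat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Loss of Fc reagent binding only after active enzyme demonstrates O-acetylation. Test the antibodies likewise, because their dependence on it is unestablished for these proteins.

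Meanwhile, write "CD60b immunoreactivity" in your legend.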